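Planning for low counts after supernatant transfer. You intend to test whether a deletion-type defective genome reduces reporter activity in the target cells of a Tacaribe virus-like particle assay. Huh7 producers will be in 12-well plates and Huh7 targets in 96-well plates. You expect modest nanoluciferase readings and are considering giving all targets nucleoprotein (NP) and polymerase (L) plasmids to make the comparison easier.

Keep untransfected targets as the main readout. Targets given 15 ng NP and 55 ng L per well are far brighter, but show little of the difference between supernatants made with and without an inhibitory deletion genome. The former still contains less minigenome, so those wells alone would wrongly suggest that interference stops at transfer.

1. Set up producers with a limiting 25 ng NP and 100 ng L per well, with and without the defective genome. Include producers lacking L.
2. Prepare one untransfected target set and one with helpers.
3. At 72 hours, divide each supernatant between the sets. Also apply supernatant made without defective genome neat and at 1:3, 1:10 and 1:30.
4. Wash after uptake. Read spare wells immediately to measure nanoluciferase brought over in the medium.
5. Read the remaining wells 72 hours after transfer.
6. Check that the untransfected control signal falls with dilution and clearly exceeds both the immediate reading and the no-L background. Low counts that meet these conditions are usable.
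7. If it fails, try scaling the producer helpers to the target well, which has roughly a twelfth of the area. Start near 2 ng NP and 8 ng L and titrate to the lowest dose with a clear signal. Such doses have not been shown to escape masking, so retain both sets.
8. Before accepting a lack of inhibition in any helper-supplied wells, confirm that they track dilution and that a known inhibitory defective genome lowers their signal.

A reduction in untransfected targets can reflect less minigenome arriving, further interference after arrival, or both. When step 6 is satisfied and the defective genome lowers that signal, report that inhibition carries over, even if the brighter wells barely change.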